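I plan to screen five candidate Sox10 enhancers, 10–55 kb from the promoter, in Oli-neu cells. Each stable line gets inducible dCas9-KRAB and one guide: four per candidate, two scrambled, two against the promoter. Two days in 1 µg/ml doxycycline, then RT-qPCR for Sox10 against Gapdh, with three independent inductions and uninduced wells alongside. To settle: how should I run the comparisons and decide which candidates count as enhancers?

Normalise Sox10 to Gapdh, then calculate induced versus uninduced ΔΔCt within each line to remove baseline differences. Scrambled guides capture doxycycline and dCas9-KRAB effects, while promoter guides confirm that repression works. Could silencing spread from a candidate to the promoter? Over two days, dCas9-KRAB mostly acts within roughly a kilobase or two, so even 10 kb makes that unlikely.

Compare each guide's ΔΔCt with the scrambled guides, using the three inductions as replicates and correcting for multiple comparisons. Provided the promoter guides repress strongly, call a candidate an enhancer when at least two of its four guides significantly lower Sox10 by a preset margin, say 25%.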